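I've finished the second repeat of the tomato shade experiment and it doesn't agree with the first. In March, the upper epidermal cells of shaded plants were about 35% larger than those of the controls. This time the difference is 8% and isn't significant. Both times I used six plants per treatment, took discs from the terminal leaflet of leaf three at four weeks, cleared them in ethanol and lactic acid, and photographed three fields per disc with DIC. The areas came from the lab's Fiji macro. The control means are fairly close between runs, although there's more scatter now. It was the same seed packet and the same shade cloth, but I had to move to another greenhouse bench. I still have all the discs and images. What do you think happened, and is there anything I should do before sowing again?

My best bet is that the new bench and later season changed the light. Cloth removes a fixed fraction, so in brighter conditions the shaded plants may get enough light to develop much like controls. Side light or patchy shadows could also explain the scatter. Next I'd suspect leaf age, since shaded leaves may not have finished expanding at four weeks, and then macro errors on unevenly cleared discs.

Before sowing, overlay the macro's outlines on images from both runs, and hand trace about 20 cells per plant blind for three plants per group. If tracing changes the result, fix the analysis first. Then plot one mean per plant and test the run by treatment interaction, because with six plants, 35% and 8% may be less incompatible than they look.

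Measure light at plant height on both benches, with and without cloth, and check the greenhouse light and temperature logs for both periods.

For the third run, use ten to twelve plants per treatment across at least three shade frames with covered sides, each paired with a control. Adjust the shade towards March's daily light total, tag leaf three at emergence, and sample once it stops growing. Record leaflet area too, so you can separate cell size from cell number.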